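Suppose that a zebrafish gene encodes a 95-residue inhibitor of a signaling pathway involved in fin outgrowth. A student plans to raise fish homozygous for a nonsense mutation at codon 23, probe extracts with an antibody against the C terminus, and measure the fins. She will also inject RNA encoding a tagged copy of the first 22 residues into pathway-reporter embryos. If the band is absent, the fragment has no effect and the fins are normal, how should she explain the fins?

It is tempting to answer that fins do not need the protein, or that another gene compensates. Both answers assume that the mutation removes the activity, and the student has not planned a test of that assumption.

Puumala virus NSs shows why one is needed. Expressed from a plasmid in a human cell line, an allele with a stop at codon 21 loses its C-terminally tagged bands but keeps wild-type inhibition of an interferon reporter. A tagged construct of its first 20 residues is inactive. A stop at codon 14, by contrast, loses the inhibition, so even neighboring alleles must be judged separately. A fish gene at its natural dose may or may not offer a parallel. The student can find out as follows.

First, she copies the exact codon 23 allele into an expression construct, preserving the sequence beyond the stop and attaching nothing to the peptide.

Second, she makes a counterpart that yields no product, using either a stop at codon 2 or removal of the first start codon and its in-frame neighbors. She checks by blot for shorter proteins, which later starts can produce.

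Third, and most important, she tests both beside wild type and empty vector in a single reporter experiment, then repeats it with independent clutches. If codon 23 inhibits more than the no-product counterpart, it is not null.

Fourth, she gives the tagged fragment an otherwise identical untagged control. Inactivity of the tagged version does not overturn the third step.

Finally, she takes the comparison to the native locus by raising fish with the no-product allele. Defective fins in those fish alone would point to retained function in the original mutant. Normal fins in both would support the view that fins can form without the protein.

She should therefore report the codon 23 line as a truncation and make the no-product line before explaining its fins.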